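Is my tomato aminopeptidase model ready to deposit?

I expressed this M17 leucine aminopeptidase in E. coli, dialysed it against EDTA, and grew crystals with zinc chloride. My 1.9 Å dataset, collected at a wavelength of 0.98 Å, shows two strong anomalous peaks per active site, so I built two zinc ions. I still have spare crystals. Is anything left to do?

Establish the element first. An M17 enzyme can carry manganese from E. coli through EDTA treatment and zinc crystallization, even at both sites. How often is unknown, so test yours. Both metals give anomalous peaks at your wavelength, and wrongly assigned zinc just refines to roughly 0.8 occupancy or a higher B-factor.

Back-soak a spare crystal in metal-free solution and record its X-ray fluorescence, looking for manganese at 5.90 keV and zinc at 8.64 keV.

Then do the key test. Collect from that crystal at 0.98 and 1.305 Å, either side of the 1.283 Å zinc edge, keeping Friedel mates separate. Calculate anomalous difference maps with refined model phases and one resolution cutoff. Divide each site's peak at 1.305 Å by its peak at 0.98 Å, calibrating against sulfur peaks if visible. Expect about 0.2 for zinc and 1.6 for manganese. Values in between may mean a mixture.

Iron, cobalt, nickel, and copper peaks also rise, so let fluorescence name the element. Refine it with its own scattering factors and distances, and then deposit.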